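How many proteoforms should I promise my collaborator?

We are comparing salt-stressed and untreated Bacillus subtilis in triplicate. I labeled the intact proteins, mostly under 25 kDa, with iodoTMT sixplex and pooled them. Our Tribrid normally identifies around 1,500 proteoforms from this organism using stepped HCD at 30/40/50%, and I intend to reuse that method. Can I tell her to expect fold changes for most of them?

With those settings, tell her about 150. Probably only 40% of your identifications will have a cysteine to label, and only around a quarter of those will show all six reporters. Unlike peptides, whole proteins need much harder collisions to shed reporters than to be sequenced, so an excellent match can have empty channels.

You can do better by fragmenting every precursor twice. Set one MS2 scan to CID at 25% normalized energy for the identification, and another to HCD at 80% for the reporters. You will lose roughly 30% of your identifications, but about 60% of the cysteine-containing ones should be complete. That makes your forecast 1,500 × 0.7 × 0.4 × 0.6, or about 250.

Start with 2 m/z isolation, and step FAIMS voltages if you can, since that can raise the count considerably. Report only cysteine-containing proteoforms with every channel present.

Before promising anything, run one injection and replace my 0.6 with your own fraction. These settings have not been widely tested across instruments.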